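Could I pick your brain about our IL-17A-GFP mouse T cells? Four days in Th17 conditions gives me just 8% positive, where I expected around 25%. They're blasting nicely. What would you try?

I'd first restimulate some with PMA (50 ng/ml) and ionomycin (500 ng/ml) for four hours, if you aren't already, because figures around 25% usually come from restimulated cells. Read GFP unfixed, and stain a parallel well for IL-17A after including brefeldin A. Plenty of protein with little GFP points to the reporter or its detection, while low values for both mean weak polarisation.

In that case, good blasting suggests activation is fine, so I'd suspect the medium or cytokines. IMDM usually beats RPMI because it supplies more aryl hydrocarbon receptor ligand precursors. Use fresh IL-6 at 20 to 50 ng/ml and titrate fresh TGF-beta 1 at 0.3, 1 and 3 ng/ml. Include anti-IFN-gamma and anti-IL-4 at 10 µg/ml each, and leave out IL-2, which suppresses Th17 differentiation.

A Foxp3 and IFN-gamma stain on the current culture will help you choose. Lots of Foxp3 suggests too much TGF-beta or weak IL-6, whereas IFN-gamma suggests poor blockade or memory cell carryover, so sort naive CD62L-high, CD44-low, CD25-negative CD4 cells.

For the next plate, compare both media across the TGF-beta titration and read on days three and four, since the response can peak early. If it stays low, add IL-1 beta and IL-23 at 10 to 20 ng/ml each and try another serum lot.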